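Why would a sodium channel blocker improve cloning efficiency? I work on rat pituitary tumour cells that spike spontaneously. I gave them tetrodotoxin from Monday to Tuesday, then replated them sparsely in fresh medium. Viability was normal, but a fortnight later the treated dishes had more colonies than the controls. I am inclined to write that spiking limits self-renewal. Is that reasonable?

Hold off, because those colonies grew with no blocker present. Excitable cells often adapt to silence by raising their excitability, and removing the drug can then leave them more active than before. Your Tuesday medium change may have been a stimulus, in which case spiking could actually favour self-renewal.

Repeat the experiment with a third set of dishes that stays in tetrodotoxin until staining, replenished at each feed. Check that spiking really stops, since pituitary cells can also fire calcium-driven spikes. Put a non-excitable line through all three conditions to look for unrelated drug effects, and keep colonies as your endpoint, because viability can miss the response.

This reversal is not established for pituitary cells, so test it. Blot for phospho-CREB at baseline, under block and at several points after removal, ideally with calcium imaging too. A surge after removal supports rebound.

If uninterrupted silencing lowers colony numbers only in the excitable line, spiking promotes clonal growth, and your original observation does not contradict that.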